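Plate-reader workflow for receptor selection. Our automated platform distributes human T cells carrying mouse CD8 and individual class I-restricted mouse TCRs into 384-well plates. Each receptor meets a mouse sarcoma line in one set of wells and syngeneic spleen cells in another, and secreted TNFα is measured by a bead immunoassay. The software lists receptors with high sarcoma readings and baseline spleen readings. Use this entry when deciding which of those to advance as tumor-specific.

1. Hold the listed receptors, because T cells recognizing normal cells can degranulate while releasing almost no TNFα.
2. Retest by flow cytometry on dye-labeled fresh and cultured splenocytes, adding anti-CD107a at mixing to capture its fleeting exposure.
3. Add monensin and brefeldin A at one hour to preserve both signals, then measure CD107a and TNFα at five.
4. Reject receptors if either marker repeatedly exceeds the higher control (medium or irrelevant TCR) by three control standard deviations, since degranulation alone shows recognition.
5. Advance double negatives with working controls provisionally, because spleen cannot represent every tissue.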